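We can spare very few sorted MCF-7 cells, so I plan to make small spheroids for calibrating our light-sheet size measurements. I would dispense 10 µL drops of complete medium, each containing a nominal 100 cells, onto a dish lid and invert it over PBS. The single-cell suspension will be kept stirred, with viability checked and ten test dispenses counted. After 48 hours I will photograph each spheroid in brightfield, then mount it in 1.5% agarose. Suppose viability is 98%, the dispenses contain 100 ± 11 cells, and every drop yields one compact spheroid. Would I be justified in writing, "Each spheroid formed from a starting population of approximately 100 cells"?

The sentence makes a claim about the number of cells at seeding, so the first question is how well ten test dispenses represent the drops that were not counted. Random sampling from a well-mixed suspension at 100 cells per drop gives a standard deviation of about 10. Reading the stated ± 11 as a standard deviation, the dispensing is close to that limit, with little sign of clumping or pipetting error. The mean is established to within about eight cells, and most drops should receive roughly 80 to 120, which is a fair meaning of "approximately 100".

Settling could make later drops differ from earlier ones, but the suspension is stirred. Dead cells could inflate the effective count, but 98% viability means only about two per drop. Evaporation matters in 10 µL, yet the PBS reservoir limits it, and losing water would not alter the number dispensed.

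The next question is whether a count per drop can be assigned to a spheroid. That would fail if the cells split among several aggregates, or if only the better-populated drops produced one. Here each drop is isolated and every drop yields exactly one compact spheroid, so neither problem arises. Some cells may remain outside the aggregate and others may divide over 48 hours, which leaves the final cell number unknown. However, "formed from a starting population" claims neither complete incorporation nor a final count.

Finally, mounting could change a spheroid's shape or orientation between brightfield and light-sheet imaging. That bears on how the two size measurements compare, but it cannot change the seeding history. Variation in seeding should not compromise the calibration either, because each spheroid has its own brightfield image.

Given the results you describe, the sentence is justified as written, and you can proceed as planned without spending more sorted cells.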